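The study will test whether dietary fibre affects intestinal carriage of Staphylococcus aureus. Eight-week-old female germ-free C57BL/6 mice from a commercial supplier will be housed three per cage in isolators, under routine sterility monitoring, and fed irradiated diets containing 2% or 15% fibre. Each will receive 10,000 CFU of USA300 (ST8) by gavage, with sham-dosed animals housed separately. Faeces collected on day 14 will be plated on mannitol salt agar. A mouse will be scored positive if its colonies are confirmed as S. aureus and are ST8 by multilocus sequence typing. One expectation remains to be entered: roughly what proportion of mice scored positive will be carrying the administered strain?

Sequence type identifies a lineage, and ST8 includes many strains besides the one administered. The expected proportion therefore depends on whether any other ST8 S. aureus has a realistic way of reaching these animals or their samples.

The first possible source is the mice themselves. Conventionally reared laboratory mice can arrive carrying S. aureus, which would complicate attribution in an ordinary colony. These animals are germ-free, however, and bring no resident staphylococci. The diets offer another entry point, particularly as the fibre ingredients may differ in their initial microbial load, but S. aureus forms no spores and is readily killed by sterilising irradiation. Any rare survivor in feed would much more probably be a spore-former, which would fail species confirmation.

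Staff are the most credible remaining source, because nasal carriage is common and ST8 circulates in people. A handler's strain would nevertheless have to cross the isolator barrier, happen to be ST8, and establish in a mouse lacking the dosed strain. Sterility monitoring and the sham animals would reveal a general failure of containment. Contamination during plating likewise requires both a lapse and a matching type, on a sample that would otherwise have been negative. Against these remote routes stands a deliberate dose into a gut with no competitors, where even 10,000 CFU is likely to expand to large numbers.

Bacteria shed in faeces will also return through coprophagy and pass among the three cage mates. A mouse could thus be positive on day 14 through reacquisition, which bears on treating the cage as the experimental unit, but the organisms acquired still descend from the inoculum. Mutations arising over two weeks do not make them a different strain.

The expectation to enter is essentially 100%, with about 99% or higher as a working figure and every positive mouse the most likely outcome. Confidence is high, and the planned species confirmation and sequence typing are sufficient for attribution under these conditions.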